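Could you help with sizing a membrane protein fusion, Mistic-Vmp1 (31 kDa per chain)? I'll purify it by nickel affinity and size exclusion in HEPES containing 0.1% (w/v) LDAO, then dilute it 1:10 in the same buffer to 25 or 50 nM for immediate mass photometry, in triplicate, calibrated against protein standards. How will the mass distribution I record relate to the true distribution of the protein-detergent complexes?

Mass photometry detects the change in scattered light when a particle lands on a coverslip, and converts that contrast to mass. It responds to detergent as well as protein, and it needs sparse landings against a steady background. The lower limit is roughly 30 to 40 kDa in clean buffer, depending on the instrument.

That makes the amount of free detergent important. LDAO at 0.1% is about 4.4 mM, above its critical micelle concentration of roughly 1 to 2 mM, and diluting into the same buffer leaves it there. At roughly 75 molecules per micelle, you will have around 30 to 45 µM micelles, on the order of a thousand for every protein chain. Each is only about 17 to 20 kDa, too small to size individually, but together they create a fluctuating background that the software can register as particles of considerably greater apparent mass. A 31 kDa chain with its bound detergent, perhaps 50 to 70 kDa in total, falls where that interference is likely.

Your histogram therefore won't faithfully represent the complexes. Expect a large low-mass detergent peak, with monomers and possibly dimers obscured or undercounted. Larger oligomers may stand clear and so look disproportionately abundant. Triplicates will reproduce this distortion, and protein standards won't correct it. Even resolved peaks will give protein-equivalent masses that include a detergent contribution.

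Run the LDAO buffer alone with identical settings. Noise often gives mirrored positive and negative mass peaks, and a peak that barely changes between 0, 25 and 50 nM protein is background. Subtracting the blank won't recover missed events. You could dilute rapidly into detergent-free buffer, reaching 0.01% LDAO, and measure immediately against a matched blank, although the protein may aggregate. For a dependable size in 0.1% LDAO, use SEC-MALS with UV and refractive index detection to separate the protein and detergent contributions.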